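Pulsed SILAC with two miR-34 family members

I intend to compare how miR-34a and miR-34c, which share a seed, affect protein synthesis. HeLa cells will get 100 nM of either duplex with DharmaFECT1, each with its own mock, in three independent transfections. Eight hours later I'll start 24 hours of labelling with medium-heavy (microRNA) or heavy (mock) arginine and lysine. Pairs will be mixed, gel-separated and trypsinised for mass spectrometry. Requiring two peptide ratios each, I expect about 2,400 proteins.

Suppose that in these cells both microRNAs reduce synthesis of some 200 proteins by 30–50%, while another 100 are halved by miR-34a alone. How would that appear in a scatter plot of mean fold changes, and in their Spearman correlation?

I first wonder whether transfection and measurement noise could create or bury the difference. Halving is one log2 unit, whereas I would roughly expect errors of 0.1–0.2 units in a mean of three experiments. That might misplace a few proteins, but hardly 100. Poorer delivery of miR-34c would weaken the shared responses too, so it cannot readily explain a separate unaffected group.

Next I ask what fails to cancel against the mocks. Both microRNA samples carry medium-heavy label and a substantial load of duplex, so label bias and general duplex responses could move proteins together on both axes. These effects would not produce selective halving, but they need only rival the noise to raise the correlation among otherwise unchanged proteins. That matters because those proteins supply seven-eighths of the ranks.

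With log2 miR-34a changes on the horizontal axis and miR-34c on the vertical, I therefore expect about 2,100 proteins around the origin, 200 along the lower-left diagonal between about −0.5 and −1, and a distinct group of 100 near (−1, 0). If errors are independent, the central cloud is ranked essentially at random, giving a Spearman coefficient of roughly 0.2. Shared biases or widespread weak regulation would raise it. The 100 selective proteins lower it only slightly, by a few hundredths, compared with their being unaffected. The experiment should thus show the difference clearly in the scatter plot, alongside a modest positive correlation that by itself says little about how many targets are shared.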